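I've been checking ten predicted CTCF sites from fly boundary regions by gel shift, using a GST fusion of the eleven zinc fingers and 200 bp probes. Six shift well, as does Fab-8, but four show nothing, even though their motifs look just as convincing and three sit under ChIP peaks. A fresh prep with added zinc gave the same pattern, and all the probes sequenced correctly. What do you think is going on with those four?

My best bet is the construct. The eleven fingers of fly CTCF can miss sites that the full-length protein binds, so those four negatives are inconclusive. Residues outside the fingers may help binding, or the fragment may fold less well. A Fab-8 shift rules out neither.

Start by retesting with full-length GST-CTCF, which can be made in active form in E. coli. Check that it's intact (calculated mass about 120 kDa), then titrate from 0.2 µg per reaction, with Fab-8, GST alone and an unrelated probe as controls. If a site shifts and the controls are clean, count it as bound in vitro.

For any that still don't shift:

1. The sequence may lack important contacts. Core motif scores miss flanking bases read by the outer fingers. Align them against your binders, check that no motif sits near a probe end, and titrate protein up tenfold with less poly(dI-dC).
2. Occupancy may need neighbouring boundary proteins. Try embryo nuclear extract with a supershift.
3. The peaks may not reflect those motifs. Boundaries contact each other and can give indirect ChIP signal. Check the summits and move the probes if they're offset. The site without a peak may simply be a false prediction.
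4. The complexes may dissociate during electrophoresis. Run shorter, colder gels without EDTA.

To separate these, use full-length protein and compete labelled Fab-8 with each unlabelled fragment at 10-, 50- and 200-fold excess, alongside a good binder and a motif mutant. Strong competition points to the gel or labelling, partial competition to low affinity, and none to missing partners or the wrong site. If extract doesn't settle it, compare wild-type and motif-mutant transgenes at one landing site by ChIP-qPCR.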